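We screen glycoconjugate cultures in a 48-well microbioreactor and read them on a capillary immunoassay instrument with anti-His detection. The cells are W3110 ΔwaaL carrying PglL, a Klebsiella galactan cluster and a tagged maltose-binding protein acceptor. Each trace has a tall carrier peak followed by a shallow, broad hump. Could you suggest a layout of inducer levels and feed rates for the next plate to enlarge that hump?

Use your existing traces to decide whether the next plate should compare hosts. Within the detector's linear range, integrate the entire hump (G) and the unmodified peak (U), subtract baseline, and calculate G/(G+U). The hump should react with glycan antiserum and vanish without PglL.

If the fraction is low, confirm galactan synthesis by immunostaining a ligase-positive strain. Then remove wbbH through wbbL by lambda Red and excise the marker, preserving wecA and anything else your pathway borrows. W3110 makes no O-antigen, yet these leftover genes can hold back foreign glycosylation even without WaaL. A feed screen would leave that obstacle in every well.

Run parent and mutant in replicate wells with identical plasmids, adding 1 mM IPTG at OD600 0.6-0.8 and harvesting after 10-12 hours at 30 °C. Compare purified conjugate sugar per litre too, since making less carrier can inflate the fraction.

The gain can be severalfold, but the evidence covers few systems. If both hosts perform poorly, turn to glycan supply and expression balance.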